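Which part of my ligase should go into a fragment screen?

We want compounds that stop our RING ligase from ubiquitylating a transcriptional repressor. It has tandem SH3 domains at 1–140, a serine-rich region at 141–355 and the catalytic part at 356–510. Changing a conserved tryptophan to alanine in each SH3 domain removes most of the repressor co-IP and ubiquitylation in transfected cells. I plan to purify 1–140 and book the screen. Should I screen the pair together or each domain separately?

Best answer: Before booking, express residues 141–510 and see whether they still modify the repressor. Your screen assumes that the ligase needs its SH3 domains, and the mutant hasn't established that. Damaged domains left in place may misfold or obstruct an enzyme that would work without them. You could spend months finding binders to a dispensable part.

1. Remove both SH3 copies, cutting at the edge of the predicted fold. Keep the whole serine-rich region. It may contribute to binding, so jumping straight to 356–510 could give you the same false impression as the mutant.

2. Measure binding by co-IP. Separately, pull down tagged ubiquitin under denaturing conditions and blot for the repressor. Include wild type, empty vector and an inactive RING mutant, since endogenous ligases supply background.

3. If the deletion works at comparable expression, the domains are dispensable in this assay, whatever the tryptophan mutant does. If it fails, try other boundaries and check folding or self-ubiquitylation before calling them required.

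4. Map binding with 1–140 and 356–510. The SH3 pair might bind alone and still be unnecessary. Don't borrow boundaries from a paralog, whose core may behave differently.

5. Then probe the pockets with substitutions at exposed contact residues. If a relative naturally lacks SH3 domains, test it too. Test dependence on the repressor's presumed docking motif separately, because another region could recognize it.

If well-behaved deletions lose activity and surface substitutions agree, screening the pair is a reasonable start. If 141–510 works, locate the remaining binding site before choosing a target.

The evidence for this trap is limited and comes mostly from qualitative overexpression blots, so your mutant may well be telling the truth. Running it beside the deletion will help you find out. Repeat near endogenous expression before abandoning the domains as a target.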